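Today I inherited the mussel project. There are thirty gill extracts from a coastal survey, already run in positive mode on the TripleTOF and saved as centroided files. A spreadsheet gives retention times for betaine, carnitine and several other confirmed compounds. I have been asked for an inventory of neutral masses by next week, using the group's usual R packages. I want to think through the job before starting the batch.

These data arise when electrospray turns one compound into several ions, often a strong protonated form with weaker adducts and fragments. CAMERA works backward from their mass differences, so I need at least two per compound.

That makes centWave's default prefilter my main concern. It requires three scans reaching 100, and centroided TripleTOF intensities can be low enough for most companions to fail. I could see nearly every expected [M+H]+ and still be missing many masses. Reducing `snthresh` would come too late to help.

I will first note the co-eluting companions of my confirmed compounds in the raw spectra, covering faint and early peaks. Then I will pick with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, tightening only while those ions persist. After `groupFWHM`, I will try annotation with and without `groupCorr`, softening its cutoff if true partners separate. My score will be correct masses, and leftovers will stay as possible [M+H]+.

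I have no evidence for mussel extracts, and our converter might report larger intensities, so I will also run one file with the default.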